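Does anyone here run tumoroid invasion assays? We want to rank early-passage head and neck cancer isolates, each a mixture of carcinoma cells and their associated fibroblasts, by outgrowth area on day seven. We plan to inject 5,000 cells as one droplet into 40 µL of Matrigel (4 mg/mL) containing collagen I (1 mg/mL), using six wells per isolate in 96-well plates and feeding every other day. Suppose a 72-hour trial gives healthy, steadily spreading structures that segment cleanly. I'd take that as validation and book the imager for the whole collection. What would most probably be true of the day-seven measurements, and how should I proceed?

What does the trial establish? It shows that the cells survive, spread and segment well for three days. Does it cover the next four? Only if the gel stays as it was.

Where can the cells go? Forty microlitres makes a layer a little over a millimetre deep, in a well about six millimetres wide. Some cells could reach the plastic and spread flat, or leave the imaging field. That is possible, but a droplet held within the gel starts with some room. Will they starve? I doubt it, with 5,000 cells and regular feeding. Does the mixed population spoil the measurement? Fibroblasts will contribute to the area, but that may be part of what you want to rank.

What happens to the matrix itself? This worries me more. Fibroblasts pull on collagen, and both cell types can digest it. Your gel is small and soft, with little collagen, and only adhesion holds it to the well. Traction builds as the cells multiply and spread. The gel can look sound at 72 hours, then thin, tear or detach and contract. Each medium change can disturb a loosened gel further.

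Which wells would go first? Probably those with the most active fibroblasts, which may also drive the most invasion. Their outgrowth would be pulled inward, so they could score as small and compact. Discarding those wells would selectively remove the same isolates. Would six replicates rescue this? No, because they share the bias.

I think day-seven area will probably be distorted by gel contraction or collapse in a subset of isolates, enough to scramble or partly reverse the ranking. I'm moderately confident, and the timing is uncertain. Could you just measure earlier? That would rank initial spreading, and you want a week of outgrowth. Keeping the present plan is worse, because you could label your most active isolates the least invasive and spend the collection doing it.

What can be changed, then? The fibroblasts belong to the isolates, but the collagen is your addition. Leaving it out removes the fibres they contract. Would a smaller dose do? Experimental testing of a few such cultures has established no safe dose, and collagen-containing gels typically fail after about five days.

Will the cells still invade without it? Here I rely on what those tests found. In Matrigel with ordinary serum medium they stay small and compact, so the medium has to supply the stimulus. Mix complete Endothelial Cell Growth Medium 2 at 1:1 with fibroblast-conditioned medium. Make the latter from cancer-associated fibroblasts at 80 to 90% confluence in DMEM/F12 with 10% serum, then centrifuge and filter it. Pool one batch so that every isolate gets the same stimulus.

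I would inject your 5,000 cells into 40 µL of pure 4 mg/mL Matrigel and feed with that mixture. Follow untreated wells from each isolate for the full seven days, checking for gel retraction, and book the ranking run once they hold.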